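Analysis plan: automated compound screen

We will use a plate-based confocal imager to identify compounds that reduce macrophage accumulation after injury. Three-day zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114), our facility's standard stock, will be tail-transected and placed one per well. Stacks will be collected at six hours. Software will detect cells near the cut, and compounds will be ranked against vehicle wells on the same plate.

Every red object will be checked for GFP before it is accepted as a macrophage. The gl23 transgene is also visible in some neutrophils, so ranking by red objects alone would promote neutrophil inhibitors as false macrophage hits.

Both channels will span the entire tail depth. Wells of single-transgenic siblings will define thresholds and reveal bleed-through. After splitting overlapping cells, the software will assign objects plane by plane to R (red-only, with green puncta permitted), G (green-only) or D (both signals throughout the same mask). Compounds will be ranked on R, with G + D reported separately as neutrophils.

For each compound, we will tabulate the overlap, D/(R + G + D), and the overcount avoided, D/R. Our planning value for overlap is roughly one in seven, whereas the color-swapped reporters would give nearer one in fifty. These values have little independent confirmation, so vehicle wells will establish our own baseline.

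Leading hits will be retested in a csf1r reporter line, with pigment cells masked, before being described as acting on macrophages.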